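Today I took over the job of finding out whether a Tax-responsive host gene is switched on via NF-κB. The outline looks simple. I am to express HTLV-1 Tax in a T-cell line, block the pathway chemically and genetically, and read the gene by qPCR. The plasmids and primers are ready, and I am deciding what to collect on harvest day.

Above all, I must compare induction at matched Tax protein. I'll blot every culture used for RNA and, if Tax drops, dilute wild-type plasmid with empty vector to reach those levels in unblocked cells. Only a shortfall against that reference supports downstream NF-κB involvement.

Tax can decay faster in T cells lacking NF-κB activity, so drugs, dominant-negative IκBα and defective mutants could all mislead me together. Stable mRNA and an NF-κB-independent promoter won't protect me. Published experience is mixed, so my blots must show whether this happens here.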